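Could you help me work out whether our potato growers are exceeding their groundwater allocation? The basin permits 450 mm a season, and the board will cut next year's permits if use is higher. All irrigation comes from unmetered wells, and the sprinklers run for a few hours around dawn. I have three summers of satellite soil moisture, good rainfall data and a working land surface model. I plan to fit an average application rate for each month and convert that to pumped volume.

Your verdict depends on giving the model those dawn hours. Water trickled in around the clock can produce lower mean soil moisture than identical water in bursts, so a fitted constant rate overshoots. Just 0.01 cm³/cm³ can be worth 20% or more of the total. Growers applying 400 mm could appear to use around 600 mm, with the weekly pattern looking entirely right.

First, see whether your basin is affected, since not every group finds the same behavior. Run equal totals at dawn and continuously, and compare moisture at overpass times. Vary the total to get S = Δmoisture/Δirrigation. The expected overestimate is (dawn moisture − continuous moisture)/S.

Next, check satellite–model offsets over comparable dryland fields. Then run about 100 dawn-applied amounts per 20-day window, weighting them by exp(−Σ residual²/(2σ²)), where residuals are observed minus simulated moisture and σ is the observation error standard deviation. Normalize, average the water inputs, remove rainfall, and resample states before advancing.

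Finally, convert to pumping, allowing for delivery losses. Report an exceedance only if it survives all plausible watering hours and your offset uncertainty.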